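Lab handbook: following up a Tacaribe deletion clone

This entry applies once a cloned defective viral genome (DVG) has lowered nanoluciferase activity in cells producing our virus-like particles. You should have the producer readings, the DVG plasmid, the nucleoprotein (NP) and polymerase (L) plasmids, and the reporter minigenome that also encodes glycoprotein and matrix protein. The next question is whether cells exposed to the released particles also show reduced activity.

1. Reserve untransfected targets for the main result. This choice matters most. Preloading targets with NP and L gives brighter wells but can erase most of the visible inhibition, even though less minigenome was packaged. The probable reason is that the DVG no longer has a scarce resource to compete for.
2. Titrate minigenome, NP, and L in producers. Aim for a strong signal that clearly falls when both helpers are halved, which shows that they are limiting.
3. Use the 2.6 kb minigenome. A much shorter reporter may respond only to the smallest DVGs.
4. Set up DVG, no-DVG, and no-L producers. These supply the test, reference, and background samples.
5. At 72 hours, split each supernatant between untransfected targets and targets given NP and L. Read after another 72 hours. Sharing the supernatant ensures that both sets receive the same particles.
6. Include dilutions of the no-DVG supernatant. Untransfected targets are usable only if their signal stands clearly above background and decreases with dilution, showing that they can register a change in input.
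7. Compute DVG signal divided by no-DVG signal within each set. A value below one in untransfected cells shows carryover. If the supplemented value is near one, the helpers have masked it.
8. If helpers are essential for a signal, scale by area, titrate, and repeat the dilutions before recording a negative. Small wells are easily overdosed: 15 ng NP and 55 ng L in a 96-well plate are roughly six to seven times as much per area as 25 ng and 100 ng in a 12-well plate.
9. Assay released particles for minigenome and DVG RNA, since lower delivery alone can dim targets. Claim continued competition only after comparing matched minigenome inputs.
10. Keep both target sets whenever conditions change. Evidence for masking is sparse, and lower helper doses and other time points remain untested.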